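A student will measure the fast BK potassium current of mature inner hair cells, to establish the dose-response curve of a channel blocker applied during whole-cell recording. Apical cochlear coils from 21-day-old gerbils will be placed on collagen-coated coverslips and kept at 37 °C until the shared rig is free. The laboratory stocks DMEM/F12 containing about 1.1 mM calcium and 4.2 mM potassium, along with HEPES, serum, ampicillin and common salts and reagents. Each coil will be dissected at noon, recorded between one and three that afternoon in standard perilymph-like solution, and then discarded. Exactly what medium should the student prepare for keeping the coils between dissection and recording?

The measurement is the fraction of fast outward current removed at each blocker concentration, and it is meant to describe the channel in a normal mature cell. The holding medium matters only if it changes that channel, carries something into the recording, or leaves the cells unfit to patch.

Loss of the mature phenotype would be a reasonable objection to several days in culture. These coils, however, come from animals that already hear, with BK channels in place, and they wait only one to three hours. There is no persuasive case for adding trophic factors or raising potassium to maintain expression. Depolarisation would simply increase the calcium load. A modest fall in current amplitude during storage would also largely cancel when block is normalised to each cell's own baseline.

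The stock calcium and potassium concentrations are close to those of perilymph and need no correction. BK gating does depend on calcium and voltage, which can influence apparent block, but those conditions are set by the pipette solution, bath and voltage protocol during recording. Ordinary bath exchange removes the holding medium.

Serum offers little over this interval and introduces undefined components, and contamination has too little time to develop to justify ampicillin. The more immediate requirement is stable pH, since mature hair cells tolerate poor handling badly. Standard DMEM/F12 is bicarbonate-buffered and needs carbon dioxide, while a little HEPES limits drift during transfer to the rig. Nothing in this schedule warrants a more elaborate recipe.

The student should prepare DMEM/F12 with 10 mM HEPES, pH 7.4, without serum, ampicillin or extra calcium or potassium, and hold the coils in it at 37 °C in a humidified 5% carbon dioxide incubator. I am confident that this ordinary medium is adequate for a wait of up to three hours.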